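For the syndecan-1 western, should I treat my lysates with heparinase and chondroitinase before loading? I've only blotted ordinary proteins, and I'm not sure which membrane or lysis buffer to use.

Yes, digest them if you want a clean core protein band. Intact syndecan-1 runs as a broad, often faint smear above about 100 kDa. The digested core usually runs around 70 to 90 kDa, despite its predicted mass of roughly 32 kDa.

Lyse on ice in PBS or TBS with 1% Triton X-100 and protease inhibitors. Scrape the cells, because trypsin removes the ectodomain. Dilute or exchange 30 to 50 µg of protein into 50 mM HEPES, 50 mM sodium acetate, 150 mM NaCl and 5 mM calcium chloride, pH 7. Add heparinase III at about 5 mIU/mL and chondroitinase ABC at 50 mU/mL for two to four hours at 37°C, topping up halfway. Avoid SDS and EDTA, and check the heparinase units, since one IU is about 600 Sigma units.

Use a 4 to 15% gel and wet transfer to PVDF, which is fine for the core. For the intact smear, positively charged nylon retains it better, though it needs heavier blocking.

Run undigested and enzyme-only lanes alongside, plus a positive control such as U266 lysate for human syndecan-1. If you get no band, reprobe with 3G10, which recognises heparinase-generated stubs, to confirm digestion. If digestion worked, enrich the proteoglycans on DEAE beads next time.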